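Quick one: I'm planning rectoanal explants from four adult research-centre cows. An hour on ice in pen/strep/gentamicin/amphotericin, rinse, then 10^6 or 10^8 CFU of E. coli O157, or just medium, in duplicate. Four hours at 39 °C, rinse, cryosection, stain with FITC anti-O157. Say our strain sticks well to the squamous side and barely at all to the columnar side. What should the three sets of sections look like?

Let's follow the tissue through and ask what could add or remove green rods. Cattle carry O157 at this very junction, and cold antibiotics won't erase its antigen, so residents or handling contaminants could stain. To mimic our pattern, though, they would need to be abundant, favour squamous tissue and track the dose across four cows. That is unlikely, and each cow's medium-only explants would expose substantial carriage.

The soak could also leave gentamicin behind to inhibit our inoculum. Thorough rinsing and antibiotic-free incubation medium should dilute it enough to make that minor. Finally, squamous tissue can autofluoresce in the FITC channel, but it gives a diffuse band, also present in controls, which we can distinguish from bright rods.

So at 10^8 CFU we expect many green rods, in patches or stretches along the squamous surface, dropping off at the junction to occasional cells on the columnar side. At 10^6 we expect the same preference with scattered rods and small clusters, and some empty fields. The difference needn't be a hundredfold, since bacteria grow and binding sites can fill. Medium-only sections should show background fluorescence and essentially no stained rods on either side.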